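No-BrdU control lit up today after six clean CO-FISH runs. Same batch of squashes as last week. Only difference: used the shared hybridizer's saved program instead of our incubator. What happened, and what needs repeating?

The saved program almost certainly included a denaturation step. Most standard FISH programs start with a few minutes at about 75 to 85°C, which opens the chromosomal DNA and lets probes bind both sisters whether or not BrdU was incorporated. Read through the program's steps or run log, and look at today's BrdU slides, where signal on both sisters would support this.

Repeat every slide that went through that run, using spare squashes and starting from the beginning of the CO-FISH protocol. Denatured slides can't be reliably rescued by stripping and reprobing, and even convincing cells shouldn't be scored, because double signals could pass for exchanges. Your six earlier runs stand, and you don't need new labeling unless you're out of slides.

Go back to the incubator, or save your own clearly named program with only your usual hybridization temperature. If the probe needs denaturing, heat it separately in a tube. If slides are scarce, run one BrdU and one no-BrdU slide first.

If the program has no hot step, check the plate temperature with an independent thermometer, and ask whether it was still hot from another user or the slides dried out. Drying usually gives background between the chromosomes too. Only if the control also lights up in the incubator would I suspect that the stored squashes have deteriorated and make fresh ones.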